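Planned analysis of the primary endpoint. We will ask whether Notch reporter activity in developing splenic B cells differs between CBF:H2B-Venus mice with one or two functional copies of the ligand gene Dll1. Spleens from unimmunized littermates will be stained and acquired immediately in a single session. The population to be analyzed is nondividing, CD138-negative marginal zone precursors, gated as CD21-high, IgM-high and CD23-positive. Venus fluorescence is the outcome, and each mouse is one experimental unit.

Venus intensity will be interpreted directly as Notch reporter activity. That interpretation becomes unsafe in mature marginal zone B cells, roughly half of which are dim despite high Hes1. It is also unsafe in LPS cultures, where progress toward the plasma cell state goes with more frequent dimness at a given division number.

The present endpoint is confined to freshly isolated precursors, in which Venus and Hes1 rise together and the reporter remains informative. These cells are not cycling and have not entered plasma cell differentiation. There is consequently no such differentiation to strip out the protein, interrupt its synthesis or enrich for the progeny of dim founders. The CD23-positive gate separates them from the mature marginal zone population.

We will calculate median Venus in live, single precursors for each animal. Log-transformed medians will be compared in a linear model containing genotype and litter, and the effect will be given as a ratio with its 95% confidence interval. A lower value in mice with one Dll1 copy will be reported as reduced Notch reporter activity in marginal zone precursors.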